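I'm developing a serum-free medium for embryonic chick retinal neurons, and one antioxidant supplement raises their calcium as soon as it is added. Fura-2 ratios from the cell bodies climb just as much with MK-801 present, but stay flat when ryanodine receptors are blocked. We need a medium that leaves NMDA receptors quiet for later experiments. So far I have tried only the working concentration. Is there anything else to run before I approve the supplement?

Yes, run a direct influx assay. Your cell bodies could give those ratios even with substantial NMDA receptor entry, which probably occurs out in the processes. That pattern rests on little evidence, so test it in your retinal cultures.

Prepare vehicle and several supplement concentrations, each with no blocker, MK-801, store blockade, and both. Try 0.5 µM MK-801, making sure it suppresses a glutamate response. Add ⁴⁵Ca alongside the supplement, stop after ten minutes by washing with ice-cold calcium-free buffer containing 2 mM EGTA, and count the lysates. Work out fractional block as 1 − (supplement with blocker − blocker alone)/(supplement − vehicle). You need the blocker-only wells because MK-801 may roughly halve basal uptake.

Also repeat the imaging with processes in focus. Follow somata, neurites, and the entire cellular area separately through the first five minutes, checking that NMDA registers in each. These traces help locate entry but cannot stand in for uptake.

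If the working concentration evokes uptake that MK-801 blocks, the supplement engages NMDA receptors, directly or otherwise, and fails your requirement.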